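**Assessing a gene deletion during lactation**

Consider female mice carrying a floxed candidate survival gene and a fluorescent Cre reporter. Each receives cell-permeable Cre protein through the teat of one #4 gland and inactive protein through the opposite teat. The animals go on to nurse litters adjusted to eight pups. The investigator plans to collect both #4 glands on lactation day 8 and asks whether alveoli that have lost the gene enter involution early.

The five pairs of mouse mammary glands can regress independently, so a section describes only the position it came from. This matters when a whole-body mutant raises underweight pups. Growth then reflects all the glands, and thoracic #3 may have involuted even though #4 has normal markers. Both positions must be analyzed in that setting.

Here the deletion was made through a single teat, and the question concerns the alveoli behind it. The thoracic glands were not targeted and cannot show how those alveoli behave. The planned pair of #4 glands is the right sample.

Begin by recording whether both teats are being suckled, because an abandoned gland or a duct damaged by injection can cause involution regardless of genotype. At necropsy, photograph both glands in place, remove them and weigh each. Divide them in the same way, fixing one portion and snap-freezing the other after removing the lymph node.

Next, locate reporter-positive alveoli and confirm loss of the gene product. Delivery through the duct may be patchy, and scoring untargeted tissue would dilute an effect. Stain treated and control sections together for pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, and measure alveolar abundance and nuclei per area in matched regions.

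Average the fields to obtain one value per gland for each measure. Subtract the control value from the treated value in each dam, and test those paired differences with the dam as the replicate. Reporter mice without the floxed gene, injected in the same way, provide a check on effects of Cre itself.

Finally, diagnose involution where alveolar loss accompanies raised pSTAT3, increased cell death and reduced pSTAT5. Do not take persistent β-casein staining as proof of milk delivery. State the conclusion as the effect of local deletion in the #4 gland.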